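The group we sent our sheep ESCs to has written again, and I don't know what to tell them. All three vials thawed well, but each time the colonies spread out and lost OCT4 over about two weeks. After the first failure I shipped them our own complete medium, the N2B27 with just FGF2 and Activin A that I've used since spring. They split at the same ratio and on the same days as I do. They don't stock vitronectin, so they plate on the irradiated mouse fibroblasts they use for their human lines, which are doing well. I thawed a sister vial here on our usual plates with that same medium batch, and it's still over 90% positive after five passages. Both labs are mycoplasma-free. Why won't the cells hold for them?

The feeders are the likeliest cause. Mouse fibroblasts secrete Wnts and other signals that may push sheep ESCs to differentiate, and your medium has no Wnt inhibitor. Bovine ESCs need IWR-1 on feeders but can manage without it on vitronectin with FGF2 and Activin A, probably because there is less Wnt to counter. That fits your cells, but it varies between labs and may not hold in sheep, so have them check it as below. Their human lines have different requirements, so their health doesn't clear the feeders.

I'd send them vitronectin and a fresh vial, and ask them to thaw straight onto it using your coating protocol (typically 0.5 µg/cm² for an hour at room temperature). The cultures that have lost OCT4 aren't worth rescuing.

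To confirm the cause, they can divide that thaw between vitronectin, feeders alone and feeders with 2.5 µM IWR-1 from plating, all in your medium with daily changes. They should stain for OCT4 and SOX2 at two and three weeks, since the decline is slow. If IWR-1 holds the cells, Wnt is implicated and they can keep using feeders with it. If only vitronectin works, the feeders are doing something else, and they should stay feeder-free. Meanwhile, you can try the Wnt activator CHIR99021 at 3 µM on vitronectin, to see whether it causes the same decline and whether IWR-1 prevents it.

Should vitronectin fail for them too, compare dissociation methods, incubator settings and medium storage, especially repeated warming, which degrades FGF2. Have them bank a few vials as soon as they have a stable culture.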